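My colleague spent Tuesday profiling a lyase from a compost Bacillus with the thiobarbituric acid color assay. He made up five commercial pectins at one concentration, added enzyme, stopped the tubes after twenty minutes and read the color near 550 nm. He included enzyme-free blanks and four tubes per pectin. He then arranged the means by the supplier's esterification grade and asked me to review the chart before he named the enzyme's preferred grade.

The blanks are sound, but the chart cannot yet identify a methylation preference. Purchased pectins differ in chain length, which can be a stronger predictor of lyase activity than ester content. The tallest bar might belong to the most degraded product, and detecting cleavage by color does nothing to remove that ambiguity. I recommend the following work.

Begin by sizing every pectin on a size-exclusion column calibrated with pullulan. Note the number-average molecular weight, Mn, and any broad or late peaks. Replace the supplier's grades with measurements: quantify galacturonic acid (GalA) colorimetrically, then methanol and acetate after saponification. Degree of methylation (DM) is 100 × methanol/GalA in moles, and acetylation is calculated likewise.

Replace the single endpoint with several early stops to get initial rates, starting at pH 8, 1 mM calcium and 0.5 mg/mL pectin.

If he keeps only five products, he should compare just those of similar size. Twenty tubes still represent five substrates. Otherwise, he should collect roughly fifteen, with polygalacturonic acid, some repeated DM levels and no rhamnogalacturonans. After converting predictors to z-scores, he can regress rate on DM, its square, Mn, GalA and acetylation. The last is dispensable below about 4%. He must check that size and DM are not tightly linked and repeat the fit with each product withheld. Size dependence is only an association, and his enzyme may lack it, which this fit will help him judge.

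The single concentration also needs fixing. Esters often change Km far more than Vmax, so the bars could level out or trade places at another loading. He should take three long, size-matched pectins at about 0, 55 and 80% DM through 0.01–2 mg/mL and fit v = Vmax·S/(Km + S). He can then compare Km and Vmax/Km, or only initial slopes if saturation is out of reach.

I would accept a preference supported by both analyses, plotted against measured DM with sizes and concentration shown.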